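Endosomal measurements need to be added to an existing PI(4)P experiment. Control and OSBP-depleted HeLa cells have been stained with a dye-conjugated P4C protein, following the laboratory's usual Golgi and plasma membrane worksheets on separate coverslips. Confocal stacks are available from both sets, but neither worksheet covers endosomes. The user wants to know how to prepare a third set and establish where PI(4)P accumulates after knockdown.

**Cause.** Compartment-specific worksheets reflect the behaviour of anti-PI(4)P antibodies, which mainly reveal the Golgi after digitonin and the plasma membrane after saponin. Recombinant SNAP-P4C does not need this separation. A third set would only add more measurements that cannot be matched within cells.

**Remedy.** Replace the sets with a single preparation that displays all three pools, and include a marker for each. Follow it in full, because the reason the reagents differ is unknown.

1. Cover fresh cells with PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde at 37°C. Let them stand at room temperature for 20 minutes.
2. Rinse twice and leave in PBS with 50 mM ammonium chloride for 20 minutes.
3. Set the coverslips on ice and wash with chilled pH 7.2 buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂).
4. Block, permeabilize and label at once, using that buffer with 5% BSA, 0.5% saponin and 500 nM probe for 45–60 minutes on ice.
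5. Wash with three changes of chilled buffer.
6. Apply 2% paraformaldehyde for 10 minutes on ice, followed by 10 minutes at room temperature. Quench, rinse and mount.

**Verification.** Simultaneous labelling rests mainly on qualitative observations, so test each pool by treating separate cultures with 100 nM inhibitor for 30 minutes. Expect PI-273 to dim endosomes and part of the Golgi signal, PI4KIIIβ-IN-10 mainly the Golgi, and GSK-A1 mainly the plasma membrane.

**If a pool is missing.** Check preservation by imaging GFP-P4C cells alive and after processing. Choose faint expressers, since abundant sensor occupies the lipid and can prevent staining. Lipid bound by cellular proteins is also invisible.

**Readout.** Within each cell, divide the Golgi mask's mean intensity by the plasma membrane mask's mean, subtracting background from both. Report this as a relative index alongside endosomal intensity. Disregard nuclear signal, which is probably nonspecific.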